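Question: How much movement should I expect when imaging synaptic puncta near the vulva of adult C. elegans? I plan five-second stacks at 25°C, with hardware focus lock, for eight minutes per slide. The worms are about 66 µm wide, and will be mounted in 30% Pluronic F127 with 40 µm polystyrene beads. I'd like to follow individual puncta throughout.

Best answer: Most people would ask about focus drift, but your lock covers that. I'd look at how the specimen meets the hardware, because forces can change sharply with small changes in contact geometry. Pulling a pyramidal probe out of a nucleus raises a membrane tension signal, probably through added stress, while pulling out a cylindrical one doesn't.

Your beads set the contact between worm and glass. Light contact gives little friction, so puncta could shift enough to be missed or counted twice.

Expect perhaps 24 µm per stack. That beats the roughly 120 µm of uncompressed adults, but getting to 1–2 µm means flattening them to half their diameter or just below. Switch to 30 µm beads and press evenly onto a single layer. Eight minutes like this is well tolerated. Reports from other labs are mixed, so measure landmark displacement in several worms before setting your registration range.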